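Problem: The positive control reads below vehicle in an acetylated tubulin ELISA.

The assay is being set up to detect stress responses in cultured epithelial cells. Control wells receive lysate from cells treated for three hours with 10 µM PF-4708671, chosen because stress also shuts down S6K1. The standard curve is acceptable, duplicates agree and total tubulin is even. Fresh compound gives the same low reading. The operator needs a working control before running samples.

Likely cause: The reading may well be correct, because this compound is expected to lower acetylation even in unstressed cells. Stress that suppresses mTORC1 produces inactive S6K1 with little phosphate on Thr389. PF-4708671 produces inactive S6K1 with extra phosphate there, a form reported to favor the nucleus. If dephosphorylated S6K1 in the cytoplasm sustains acetylation, as proposed, the compound takes away the useful form while leaving the protein present.

Remedy:

1. Replace the positive control with an actual stress, and verify that it raises acetylation in your cells. Adding more inhibitor is likely to lower the signal further.
2. Write down how each candidate control affects the amount, activity, phosphorylation and location of S6K1. Treat two controls as equivalent only if all four agree.
3. Prepare a three-hour inhibitor titration and a 10 µM time course, with vehicle partners and a stressed culture alongside.
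4. Split each lysate between the ELISA and an immunoblot. Detect acetylated tubulin, phospho-S6 and phospho-Thr389, together with total α-tubulin, S6 and S6K1.
5. Divide acetylated by total tubulin, then divide by the same ratio for vehicle. Set acceptance limits from these runs, since there is no accepted size for the decrease.
6. Read the markers together. With inhibitor, acetylation and phospho-S6 should drop as phospho-Thr389 climbs. With stress, acetylation should climb as both phosphorylation signals drop. Suspect the stock if phospho-S6 persists.
7. To check dependence on S6K1, deplete and restore it, bearing in mind that S6K2 can compensate.

Limits: The compound's effect has little support across cell types, and a low reading could also reflect a catalytic requirement or another target. Distinguishing these requires drug treatment of S6K1-deficient cells, fractionation, and rescue with kinase-dead and Thr389 variants. Do not apply this entry to rapamycin, which lowers Thr389 phosphorylation, or to another S6K1 inhibitor before measuring that site.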